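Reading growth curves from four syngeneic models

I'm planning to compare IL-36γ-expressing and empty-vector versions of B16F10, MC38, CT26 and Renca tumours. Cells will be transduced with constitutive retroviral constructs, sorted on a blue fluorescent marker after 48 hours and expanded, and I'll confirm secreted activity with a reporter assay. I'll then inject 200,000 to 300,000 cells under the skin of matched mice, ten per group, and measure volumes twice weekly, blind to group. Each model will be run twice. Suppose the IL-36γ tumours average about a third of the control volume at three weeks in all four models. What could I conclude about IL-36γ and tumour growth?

Your IL-36γ cells will have expressed the cytokine since before injection, so they could arrive less fit or establish less well. A threefold smaller starting population could give your endpoint difference, as could losing roughly one and a half doublings over three weeks. However, sorted bulk populations avoid clonal accidents, and the same intrinsic defect in four different lines is unlikely. Compare viability and growth in culture, and record tumour take and onset. If the secreted cytokine makes the host eliminate cells early, that is still a real antitumour effect, although it limits what you can say about timing.

The other comparison I would check is the blue marker, since a foreign protein can provoke rejection. Both arms carry it, so this should largely cancel. To explain the result, it would need to be substantially more abundant in the IL-36γ cells across all four lines, whereas adding an insert more often lowers marker expression. Matching sort gates should be sufficient.

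You could therefore conclude that tumour-cell expression of active IL-36γ reproducibly restrains subcutaneous tumour growth, reducing three-week volume by about two thirds across four models and two mouse backgrounds. A host response is the likeliest explanation, which receptor-deficient recipients could test. The experiment does not identify the responding cells or show that IL-36γ treats established tumours. For that further claim, induce expression or deliver the cytokine once tumours are palpable.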